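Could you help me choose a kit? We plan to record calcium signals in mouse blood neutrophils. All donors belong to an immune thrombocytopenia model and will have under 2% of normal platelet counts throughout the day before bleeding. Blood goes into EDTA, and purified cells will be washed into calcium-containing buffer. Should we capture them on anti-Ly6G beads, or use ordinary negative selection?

EDTA is the obvious concern for calcium work, but your final wash and buffer take care of it.

Negative selection does involve throwing material away unseen, and whenever wanted things cling to unwanted ones, both can go. Mouse neutrophils often carry platelets and are recovered poorly, probably for that reason. This is why people short of cells may deplete platelets before bleeding.

That loss requires a supply of platelets, and your donors will have almost none. They already exceed the 90% reduction that deliberate depletion aims for. Capture on Ly6G would meanwhile leave antibody and beads on cells whose signalling you want to observe. Choose ordinary negative selection, follow the standard instructions, and load your calcium indicator as usual.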